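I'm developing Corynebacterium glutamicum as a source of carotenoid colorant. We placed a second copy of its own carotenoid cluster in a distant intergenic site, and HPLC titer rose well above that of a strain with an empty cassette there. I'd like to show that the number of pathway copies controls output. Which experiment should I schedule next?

Most people would start with RT-qPCR, but either an extra copy or a favorable location could raise expression. Instead, delete the native cluster and install one verified copy at your intergenic site. Culture several clones alongside the empty-cassette and two-copy strains. Moving a cluster may deliver the full gain or none. If titer stays at the empty-cassette level, dosage is supported. If it reaches the two-copy level, relocation is enough, and intermediate values suggest both. Even in Streptomyces, evidence is limited and labs differ, so let this comparison decide for your organism.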